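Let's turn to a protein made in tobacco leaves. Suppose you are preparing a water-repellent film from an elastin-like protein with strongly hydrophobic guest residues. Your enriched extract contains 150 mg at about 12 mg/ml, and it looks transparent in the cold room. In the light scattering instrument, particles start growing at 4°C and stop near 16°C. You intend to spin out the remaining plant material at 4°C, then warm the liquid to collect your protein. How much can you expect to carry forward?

Notice that aggregation starts at your spin temperature but finishes twelve degrees higher. Judging by hydrophobicity, you might predict total loss. Judging by the transparent tube, you might predict none. In fact, most protein should stay up, while early aggregates probably settle throughout the run. Your most useful control is the timer.

First, make sure the scan was taken at your working concentration, in 2°C steps from 0°C. Treat the particle sizes only as trends.

Second, remove any urea used in extraction. Precipitate the protein with the lowest ammonium sulfate concentration that works, trying around 0.4 M.

Third, resuspend in cold water, using about 7.5 ml per gram of pellet.

Fourth, and this matters most, spin aliquots at 4°C and 17,000 g for 2, 5, 10, 20 and 30 minutes. Take their temperatures afterward, because centrifuges can warm samples. Measure your protein in each pellet and supernatant by gel densitometry, correcting for dilution and volume. Loss is the amount in the pellet divided by the amount in both.

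Fifth, take the shortest spin that clears the contaminants, and multiply your input by one minus the loss. For now, expect to keep about 120 mg with a brief spin and about 100 mg after half an hour. The evidence behind those estimates is limited to one construct, so trust your own gels over them. A short spin is also unlikely to rescue protein that has fully aggregated.

Sixth, leave the supernatant at room temperature for 30 minutes, then spin for 20 minutes at 25°C.

Finally, redissolve that pellet cold, check purity on a gel, and read A260/A280 for nucleic acid.

Why not just add urea to keep everything dissolved? At 4 M, it can push the transition beyond any practical warming temperature, leaving you nothing to collect in step six. Shorten the spin first.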